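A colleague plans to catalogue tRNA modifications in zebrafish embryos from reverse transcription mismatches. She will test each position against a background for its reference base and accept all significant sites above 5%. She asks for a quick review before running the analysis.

Mismatch background can differ by base. In archaeal OTTR-seq, G and C positions without known modifications often pass both her filters. Whatever produces that excess, such calls are insecure, and her zebrafish libraries might share the problem. She should compare pass fractions for each base at well-covered, established unmodified positions away from modifications. If G or C clearly exceeds A and U, she should raise its cutoff, initially to 10%, retaining weaker significant sites as candidates. I would approve 5% throughout once all four backgrounds prove well below it.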